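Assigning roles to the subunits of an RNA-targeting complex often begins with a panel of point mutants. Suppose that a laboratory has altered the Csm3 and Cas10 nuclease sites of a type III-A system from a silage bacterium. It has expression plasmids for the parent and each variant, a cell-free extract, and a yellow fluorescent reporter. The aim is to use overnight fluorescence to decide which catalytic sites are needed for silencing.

The customary design gives each variant a few hours to assemble before the reporter is introduced. Although this deepens repression by Cascade, it can eliminate repression by Csm. Parent and mutants then look alike, and the comparison says nothing about the catalytic sites.

A repressing parent must therefore be established first. Effector plasmid at 1 nM and reporter at 0.5 nM are added to the extract at the same moment, and fluorescence is followed for 16 hours at 29°C. Several guides should be directed near the transcript's 5′ end, since downstream sites can conceal activity. Their target flanks should not pair with the crRNA tag. Relative expression equals (targeting − blank)/(nontargeting − blank), with unprogrammed mix serving as the blank.

The mutants are then assayed with a successful guide on that same schedule, each with a nontargeting partner, in three independent experiments. Loss of silencing is informative only when the parent represses alongside them. The timing and position rules are provisional, particularly for distant systems, and can be checked by varying each with the parent complex.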